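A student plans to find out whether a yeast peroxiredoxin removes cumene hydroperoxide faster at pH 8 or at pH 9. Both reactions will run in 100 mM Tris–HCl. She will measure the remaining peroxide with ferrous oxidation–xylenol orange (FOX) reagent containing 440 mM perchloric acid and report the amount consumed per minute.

**Will so much acid make both buffers read alike?**

No. In Tris, equal peroxide gives more color at higher pH, about double at pH 10 versus pH 8.

**What would one standard curve do?**

It would exaggerate consumption at pH 9 relative to pH 8, in every replicate.

**What should she do first?**

She should assay one known concentration in both buffers, in triplicate and within the linear range, subtracting each buffer's blank. If the signals differ, the remedy to try is converting each reaction with standards made in its own buffer.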